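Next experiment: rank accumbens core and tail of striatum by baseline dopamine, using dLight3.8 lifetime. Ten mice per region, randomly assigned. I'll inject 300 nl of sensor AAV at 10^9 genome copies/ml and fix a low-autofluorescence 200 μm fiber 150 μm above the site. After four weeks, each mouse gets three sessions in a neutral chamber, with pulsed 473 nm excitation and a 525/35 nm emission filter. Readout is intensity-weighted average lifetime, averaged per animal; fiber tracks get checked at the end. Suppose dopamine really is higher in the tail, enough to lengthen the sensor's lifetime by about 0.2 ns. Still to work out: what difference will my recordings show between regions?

The fiber collects sensor photons and tissue autofluorescence together, and the average lifetime weights each by its share of the light. Lifetime is therefore independent of expression only when the sensor far outshines the background.

Will it here? At 10^9 copies/ml, 300 nl delivers 3 × 10^5 genomes, roughly a thousandth to a ten-thousandth of a usual dose. I expect sparse, faint expression even after four weeks. The low-autofluorescence fiber does nothing about flavins and lipofuscin in tissue, which emit within my filter band. If the sensor supplied, say, a tenth of the photons, 0.2 ns would shrink to roughly 0.02 ns. Regional differences in background or expression could easily outweigh that, and more sessions would not average them away.

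I should check the titer, use roughly 10^12 to 10^13 copies/ml, and confirm that photon counts far exceed those of uninjected controls in both regions.

As planned, my recordings will mostly compare autofluorescence, showing little difference or one of either sign that cannot rank the regions by dopamine.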